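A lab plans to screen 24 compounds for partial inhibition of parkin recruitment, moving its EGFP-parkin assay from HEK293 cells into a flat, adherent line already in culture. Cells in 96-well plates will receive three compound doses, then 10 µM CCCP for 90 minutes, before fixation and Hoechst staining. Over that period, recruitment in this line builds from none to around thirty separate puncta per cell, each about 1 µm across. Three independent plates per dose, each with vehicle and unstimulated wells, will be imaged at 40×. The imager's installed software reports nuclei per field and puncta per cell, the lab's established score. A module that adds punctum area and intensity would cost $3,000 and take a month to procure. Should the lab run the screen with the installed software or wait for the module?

Your score was established in HEK293 cells, so what matters is whether counting still tracks recruitment in the new line. Counts can fail when damaged mitochondria gather into a few perinuclear clumps, because stronger recruitment then gives fewer objects and a partial inhibitor can look inactive or even stimulatory. But you describe a rise from none to around thirty separate puncta over the very 90 minutes you will use. That gives you a wide range in which slower or weaker recruitment should lower the count.

Could the optics lose those puncta? Typical resolution at 40× is around half a micron or better, adequate for separate objects 1 µm across, and flat cells keep more of them in focus than rounder HEK293 cells do. The CCCP dose and timing might also have transferred poorly, but the response you describe shows that they work here.

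The best argument for the module is that a compound might make every punctum dimmer without changing their number. That is possible, particularly if the count saturates well before fixation. Yours builds over the assay period, however, and dimmer puncta will tend to cross a detection threshold later or not at all. Area and intensity could help characterize hits, but nothing here suggests that you need them to find partial inhibitors.

Toxicity could mimic inhibition, although nuclei per field already gives you a flag for cell loss, and the module would not settle that issue anyway. Plate variation is covered by three independent plates per dose, each with vehicle and unstimulated wells defining its own range, while three doses let you see whether a modest reduction is graded.

Run the screen now with the installed software. I am confident that puncta per cell suits this line and time point, and that the module is unlikely to change your hit list enough to justify $3,000 and a month.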